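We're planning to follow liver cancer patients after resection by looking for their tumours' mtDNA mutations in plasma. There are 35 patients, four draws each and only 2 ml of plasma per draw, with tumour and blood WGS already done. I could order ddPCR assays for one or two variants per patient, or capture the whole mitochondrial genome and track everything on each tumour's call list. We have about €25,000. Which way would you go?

I'd choose whole mitochondrial capture with duplex molecular barcodes, but spend about €4,000 on a pilot first. The main risk with either method is that tumour mtDNA can be hard to detect in plasma, where most mtDNA comes from blood cells and platelets.

Check your call lists now. Most tumours have only a few mtDNA mutations and some have none, so tracking everything may still mean one or two useful markers. Keep substitutions above roughly 20% in the tumour and absent from the blood reads, excluding homopolymers and likely NUMTs. Weak calls add more noise than signal. Check adjacent liver if you can, since a variant shared with the remaining liver could persist after a complete resection.

Capture wins mainly on logistics. One panel covers all 140 samples, and other patients' plasmas give you the background at each position, whereas ddPCR means validating up to 70 assays for four samples each. You have about €150 per sample after the pilot, which is tight, so get quotes that include deep sequencing.

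Pilot eight to ten patients with good markers, using preoperative plasma, a few healthy controls and fragmented tumour DNA diluted from 1% to 0.01%. Extract the full 2 ml, use unique dual indexes and adjust the cleanups to retain short fragments, as much cell-free mtDNA is under 100 bp. Judge depth by unique molecules: you need about 30,000 to expect three mutant copies at 0.01%.

Process EDTA blood within two hours, spinning at 1,600 g and then 16,000 g for ten minutes each before freezing, because residual platelets dilute the signal. Make the first draw preoperative and the next about four weeks after surgery, once the injury has settled.

I'd switch to ddPCR if only a dozen or so patients have good markers, or if library recovery is poor. If the mutations are undetectable even before surgery, put the remaining money into nuclear targets from your WGS, such as TERT promoter, CTNNB1 and TP53 mutations.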